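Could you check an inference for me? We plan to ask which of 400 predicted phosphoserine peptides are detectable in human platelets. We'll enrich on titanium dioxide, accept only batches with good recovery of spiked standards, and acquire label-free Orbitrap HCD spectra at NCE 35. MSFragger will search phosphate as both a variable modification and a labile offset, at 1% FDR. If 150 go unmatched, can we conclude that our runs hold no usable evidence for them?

Failed enrichment is the obvious worry, but your recovery standards cover that.

I'd look instead at whether the search allows for a form of the molecule that the measurement mostly destroys. Candidates of that form bring little evidence of their own. They probably also give chance matches more opportunities, raising the score that real ones must reach, although that explanation is untested.

Your variable modification supplies such candidates, because it describes peptides whose fragments keep their phosphate, and at NCE 35 most phosphates fall off. Your list will therefore run short, and some of the 150 could have perfectly usable spectra. You would be blaming the data for a loss made in the analysis.

At this energy, searching phosphate only as labile offsets gives roughly 15% more label-free matches than your hybrid search, although the two are about level at NCE 25. The gain in distinct peptides may be smaller. Remove the variable phosphate, enable labile mode, and enter offsets of 0, 79.96633, 159.93266 and 239.89899 on S, T and Y. These summed masses cover multiply phosphorylated peptides too. Turn on delta mass localization, set the fragment remainder to −18.01056, and keep neutral loss removal on. Validate with Percolator at 1% FDR, and report whatever is still missing as unidentified under that search.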